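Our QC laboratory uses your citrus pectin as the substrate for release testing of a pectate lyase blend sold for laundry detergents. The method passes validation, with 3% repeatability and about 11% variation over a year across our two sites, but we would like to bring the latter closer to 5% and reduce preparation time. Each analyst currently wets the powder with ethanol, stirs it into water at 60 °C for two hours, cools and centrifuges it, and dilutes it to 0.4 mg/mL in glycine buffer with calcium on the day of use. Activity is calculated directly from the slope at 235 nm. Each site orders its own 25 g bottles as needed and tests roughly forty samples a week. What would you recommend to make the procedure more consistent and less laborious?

We recommend reserving one pectin lot for both sites, since differences in esterification and chain length can strongly affect pectate lyase rates and are the likeliest source of your variation.

To save labour, prepare a large 5 mg/mL stock in water, correcting for powder moisture, and freeze single-use aliquots at −20 °C after confirming that thawed and fresh stocks agree. Add buffer and calcium only just before use, because pectin demethylates at alkaline pH.

Run a shared, aliquoted enzyme reference with every batch and report activity relative to it. Together with matched temperature, pH and calcium, this offers your best chance of approaching 5%.

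If variation persists, exchange samples and stocks between sites to locate it. Also try 2 mg/mL pectin, watching for thickening with calcium: esterification often shifts Km more than Vmax, so it may matter less nearer saturation. Polygalacturonate avoids esterification differences altogether, but either change would require revalidation and new specifications.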